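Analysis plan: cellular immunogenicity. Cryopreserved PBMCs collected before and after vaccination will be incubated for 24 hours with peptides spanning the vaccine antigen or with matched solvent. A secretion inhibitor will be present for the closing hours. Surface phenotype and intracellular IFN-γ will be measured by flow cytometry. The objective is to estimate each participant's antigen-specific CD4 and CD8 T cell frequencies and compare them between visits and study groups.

Because incubation lasts 24 hours, IFN-γ positivity alone will not establish peptide recognition. Over that interval, IFN-γ from specific T cells can activate mucosal-associated invariant T (MAIT), γδ and NK cells until they form the majority of positive events. Solvent subtraction cannot remove a signal that arises only after a peptide response, and CD69 is induced on these bystanders as well. The CD8 endpoint is most exposed, since most MAIT cells express CD8 and their abundance differs between people.

Endpoints will therefore be derived in this order, with steps 2 and 3 mandatory.

1. Live, single CD3+ lymphocytes will be selected, eliminating NK cells.
2. TCRγδ+ events will be excluded.
3. MAIT cells will be excluded as Vα7.2+CD161-high or MR1/5-OP-RU tetramer-positive events. Neither antibody marker will be used alone. Removal of Vα24-Jα18+ invariant NKT cells is optional.
4. CD4 and CD8 gates will be drawn on the remaining conventional cells, followed by IFN-γ gates.
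5. Each response will equal 100 × IFN-γ+ count / conventional parent count in the peptide well, minus the same quantity in the identically gated solvent well. All visit and group comparisons will use these values.

For quality control, IFN-γ+ events will be backgated by lineage, and each participant's results tabulated with and without exclusions. MAIT frequency should be similar in paired wells. A drop after stimulation will prompt review for marker downregulation and escape into the conventional gate.

Support for this approach comes from SARS-CoV-2 spike responses after vaccination. The magnitude for other antigens and the exact onset are uncertain, so eight-hour and 24-hour cultures will first be piloted in several donors. The shorter culture largely avoids bystander activation and will be adopted if practical. If ambiguity remains, blocking anti-CD119 (IFN-γ receptor 1) will be added at 10 μg/ml before stimulation, alongside an isotype control. Blockade should reduce bystander IFN-γ while sparing conventional responses.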